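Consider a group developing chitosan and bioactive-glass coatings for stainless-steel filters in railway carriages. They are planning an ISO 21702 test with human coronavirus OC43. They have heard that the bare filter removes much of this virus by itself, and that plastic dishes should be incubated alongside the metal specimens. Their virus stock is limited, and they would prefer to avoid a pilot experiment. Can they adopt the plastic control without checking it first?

Yes. Bare stainless-steel filter lowers recoverable OC43 by about 4.5 log in 24 wet hours, while decay on plastic is under 1 log. A score near zero against steel therefore does not show an inactive coating. Indeed, this kind of coating is likely to have some wet activity that the comparison conceals. Adding plastic separates the steel's effect from decay and leaves the standard test intact.

Coated filter, bare filter and sterile plastic dishes, in triplicate, each receive 400 µL at 10⁸ focus-forming units/mL under 4 × 4 cm film. All are held for 24 hours at 25 °C and over 90% humidity. Additional bare specimens are recovered at once.

The mean log₁₀ titres per cm² yield four differences. Immediate minus plastic is decay, plastic minus bare is the substrate's effect, and bare minus coated is the standard reduction. Plastic minus coated, declared as a departure from the standard, describes the complete filter without isolating the coating.

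The group should include plastic in its first run, report both references, and claim a coating benefit only where it outperforms steel.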